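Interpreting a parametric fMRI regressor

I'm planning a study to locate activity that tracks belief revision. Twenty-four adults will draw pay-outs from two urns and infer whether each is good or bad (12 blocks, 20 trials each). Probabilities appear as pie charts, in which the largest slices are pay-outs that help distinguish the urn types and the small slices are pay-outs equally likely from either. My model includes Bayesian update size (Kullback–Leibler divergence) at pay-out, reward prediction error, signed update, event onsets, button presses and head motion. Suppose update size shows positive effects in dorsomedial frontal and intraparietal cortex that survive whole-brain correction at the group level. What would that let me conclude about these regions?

The natural reading is that these regions track how much each pay-out revises beliefs about the urn.

The main rival is surprise. Dorsomedial frontal and intraparietal cortex respond to improbable events, and in many tasks the rarest outcomes also produce the largest updates. Your model has no regressor for outcome improbability, and signed reward prediction error would not absorb it. For surprise to explain your result, however, larger updates would have to accompany rarer pay-outs. Your pie charts arrange the opposite. The common pay-outs are informative, whereas the rare ones are equally likely from either urn type and produce no update. A region responding only to rarity would therefore tend to show a negative effect of update size, and yours is positive. Reward value, update direction and button presses are already modelled.

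The natural reading holds. You could conclude that activity in these regions scales with the size of belief revision, beyond those modelled factors and in a way that rarity does not explain, consistent with a role in updating beliefs.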